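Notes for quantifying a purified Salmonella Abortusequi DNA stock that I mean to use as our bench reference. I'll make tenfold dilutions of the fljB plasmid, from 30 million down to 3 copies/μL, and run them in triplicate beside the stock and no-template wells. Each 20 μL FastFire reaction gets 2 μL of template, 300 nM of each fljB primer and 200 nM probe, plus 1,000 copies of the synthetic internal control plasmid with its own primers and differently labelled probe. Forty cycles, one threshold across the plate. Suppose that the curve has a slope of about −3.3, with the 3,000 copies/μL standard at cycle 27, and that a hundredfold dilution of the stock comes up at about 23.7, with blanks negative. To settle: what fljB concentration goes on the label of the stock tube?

The label should read about 3 × 10⁶ fljB copies/μL.

A slope of −3.3 means that each tenfold increase in template brings the signal forward by 3.3 cycles, which corresponds to essentially 100% efficiency. The diluted stock crosses at 23.7, exactly 3.3 cycles before the 3,000 copies/μL standard, so it contains about 30,000 copies/μL. Multiplying by the hundredfold dilution gives 3 million copies/μL in the tube. Standards and sample both go in at 2 μL, and the curve is already expressed per microlitre of template, so no further volume correction is needed. The reading sits well inside the standard range, and the negative blanks give no sign of contamination.

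Could the internal control have shifted the result by competing for polymerase and nucleotides? The diluted stock supplies about 60,000 target copies per reaction against 1,000 control copies, a sixtyfold excess. At similar efficiencies, fljB reaches threshold roughly six cycles ahead of the control, while reagents are still plentiful. The control has its own primers and probe, so it does not use up those for fljB. It is also present at the same level in the standards, which builds any common shift into the calibration. Competition would be most likely in the lowest standards, with 6 or 60 copies per reaction, but those are far from my reading, and the slope gives no hint of lost efficiency. No correction is warranted.

Ordinary well-to-well variation of a few tenths of a cycle would move the estimate by roughly 20%, so one significant figure is enough. I'll write "S. Abortusequi DNA, 3 × 10⁶ fljB copies/μL, by qPCR against plasmid standard" on the tube and add the date.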